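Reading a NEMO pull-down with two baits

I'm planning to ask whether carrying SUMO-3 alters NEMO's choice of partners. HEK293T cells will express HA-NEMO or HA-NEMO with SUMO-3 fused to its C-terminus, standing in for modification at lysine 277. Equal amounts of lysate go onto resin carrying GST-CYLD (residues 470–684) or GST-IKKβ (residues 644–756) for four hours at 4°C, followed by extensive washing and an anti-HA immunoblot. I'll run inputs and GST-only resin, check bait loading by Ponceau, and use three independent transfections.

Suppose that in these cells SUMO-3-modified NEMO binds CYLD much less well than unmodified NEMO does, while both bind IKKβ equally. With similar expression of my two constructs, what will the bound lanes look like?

The main question is whether SUMO-3 at the C-terminus can stand in for a branch at lysine 277. IKKβ residues 644–756 bind NEMO's N-terminal region, far from either position, so that interaction should tolerate both. CYLD's fragment recognises the C-terminal part of NEMO. For the fusion to miss the supposed effect, inhibition would have to depend strictly on SUMO's placement at 277. That is possible, but a flexibly tethered SUMO near the CYLD-binding region is reasonably placed to interfere too. The position therefore limits what the result proves about lysine 277 more than it changes the expected bands.

Loss of SUMO in the lysate is another consideration, since SUMO proteases could act during four hours of binding. However, they cut after SUMO's C-terminal diglycine, whereas NEMO is joined to SUMO's N-terminus, so the fusion should survive. Pairing with endogenous NEMO could soften the difference, but transfected protein in HEK293T cells should be in considerable excess.

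The GST-CYLD lanes should therefore show a clear HA-NEMO band and a much weaker fusion band, relative to their inputs. The GST-IKKβ lanes should show similarly strong bands for both, and GST-only lanes should be essentially blank. HA-NEMO should run near 50 kDa, with the fusion roughly 12–20 kDa higher. This pattern would support a selective loss of CYLD binding when NEMO carries SUMO-3, while assigning the effect to lysine 277 would require examining NEMO modified at that site.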